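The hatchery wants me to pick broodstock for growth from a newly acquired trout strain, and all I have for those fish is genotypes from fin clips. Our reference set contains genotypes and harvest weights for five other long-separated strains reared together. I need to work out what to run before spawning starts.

What would mimic this job? I must hide an entire strain, predict it, and correlate predictions with weights within it. Shuffling individual fish into folds would miss the damage fixed ancestry terms can do to a new strain's ranking. Strain effects usually hurt, while principal components sometimes hurt badly.

My starting point is therefore intercept-only GBLUP, including the candidates in the relationship matrix and selecting on breeding values. Not every lab sees these penalties, so I'll try both additions on hidden strains, watch the worst loss, and require dependable improvement.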